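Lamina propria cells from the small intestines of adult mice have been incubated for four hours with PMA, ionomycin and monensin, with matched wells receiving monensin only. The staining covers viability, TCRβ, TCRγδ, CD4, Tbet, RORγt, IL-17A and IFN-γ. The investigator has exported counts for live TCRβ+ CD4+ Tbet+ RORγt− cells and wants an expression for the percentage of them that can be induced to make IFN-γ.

Quoting the raw positive percentage would wrongly credit background signal to the stimulation. The correction follows from how a cell comes to score positive.

Let B be the percentage positive without stimulation, C the additional percentage capable of responding, and r the fraction of those that the stimulus actually triggers. The stimulated percentage is approximately S = B + rC, which gives C = (S − B)/r. Simple subtraction therefore estimates capacity only when r is reasonably near one.

That condition fails for IFN-γ in intestinal RORγt+ γδ T cells, where PMA/ionomycin leaves r near zero. Those cells require a 3-hour exposure to IL-23 beforehand. IL-12 raises r less, largely because it is poorer at eliciting IL-17A/IFN-γ coproducers.

Here the exported counts describe CD4+ αβ T cells that express Tbet and lack RORγt. These are Th1 cells, which PMA/ionomycin triggers efficiently without cytokine priming. The ordinary calculation therefore holds:

C ≈ S − B.

Obtain S and B as 100 × IFN-γ+ gated cells / total gated cells in their respective wells. Subtract within each mouse, and report the difference as PMA/ionomycin-inducible IFN-γ.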